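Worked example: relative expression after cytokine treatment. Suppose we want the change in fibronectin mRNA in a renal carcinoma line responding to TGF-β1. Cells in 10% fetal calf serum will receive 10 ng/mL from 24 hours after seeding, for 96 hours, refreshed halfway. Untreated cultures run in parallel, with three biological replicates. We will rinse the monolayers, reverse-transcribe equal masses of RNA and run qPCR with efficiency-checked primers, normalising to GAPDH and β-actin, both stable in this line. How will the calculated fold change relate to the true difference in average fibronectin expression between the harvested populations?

If this fold change came out wrong despite good primers and stable references, where would I look? The step those controls cannot see is which cells reach the lysis buffer. Four days of TGF-β1 could slow division or kill some cells, and rinsing removes any that detach, so the treated sample might be sparser or enriched for a subpopulation.

Would that distort the measurement? Equal RNA input and reference normalisation remove differences in cell number. Selective survival could change the average, but that would be a real difference between the harvested populations, which is the quantity requested. It would matter only if I claimed that individual cells had each switched on fibronectin. Even then, losing half the cells, all of them non-expressing, would only double the average.

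I also wonder whether treatment could shift both references together, for instance by changing total RNA per cell. A twofold shift would give a twofold error on a per-cell basis, but both genes are stated to be stable here, and I see no reason to expect a hidden change that large.

I therefore expect the calculated fold change to track the true ratio of average fibronectin mRNA in the treated and untreated harvested cells, within ordinary qPCR error and without appreciable systematic bias.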